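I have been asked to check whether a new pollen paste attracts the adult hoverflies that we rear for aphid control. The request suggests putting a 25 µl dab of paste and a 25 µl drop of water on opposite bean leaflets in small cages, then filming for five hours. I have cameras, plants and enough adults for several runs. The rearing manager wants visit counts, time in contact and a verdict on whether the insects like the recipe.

I should pair the paste with plain agar, and give other cages agar against water. A lasting, moist dab might interest hoverflies whatever it contains, and a soon-vanished water drop would let me credit that interest to the recipe. Spotted-wing drosophila can favour agar strongly over water. That evidence is narrow and may not transfer, so my second pairing will check it in hoverflies.

I will heat agar in water alone, starting at 1–2%, and confirm in empty cages that 25 µl drops stay raised and resemble the paste in size. They must go on warm without scalding the leaf. Each cage gets randomised sides and its own drinking supply.

I will note when drops dry, keep scoring those positions, and analyse both the full recording and the period before drying. Within each pairing, cages are my replicates, visits get a paired test and contact time gets a separate model.

The manager will receive paste-to-agar ratios with confidence intervals. Unless the paste beats agar, I cannot say that the recipe adds attraction.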